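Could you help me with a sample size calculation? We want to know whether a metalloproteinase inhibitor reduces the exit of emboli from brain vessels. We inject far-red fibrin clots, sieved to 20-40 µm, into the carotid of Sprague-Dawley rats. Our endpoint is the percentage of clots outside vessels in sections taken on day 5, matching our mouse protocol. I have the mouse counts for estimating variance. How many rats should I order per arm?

Change the endpoint before ordering. In rats, these clots may be gone from both vessels and tissue by day 1, leaving your percentage without a denominator at any sample size. Test the inhibitor with polystyrene beads, which persist, and allow about a week for roughly half to be leaving or outside. Calculate group size from the between-rat variance in a bead pilot. That answers the question for beads only. Rat fibrin data are sparse, so check your clots at 0, 1, 3, 6 and 24 hours, adding beads to confirm delivery.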